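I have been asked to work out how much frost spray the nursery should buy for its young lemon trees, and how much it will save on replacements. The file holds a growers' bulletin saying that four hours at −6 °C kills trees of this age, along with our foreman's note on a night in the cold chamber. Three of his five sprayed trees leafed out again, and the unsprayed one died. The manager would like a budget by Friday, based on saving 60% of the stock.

The usual calculation credits every survivor to the spray, which works only if unsprayed survival is zero. The bulletin could rest on a single tree. If about half survive anyway, most of my projected saving disappears.

Does our dead control settle it? With three deaths among six trees and a useless spray, the control would be among the dead half the time. The one-sided Fisher p-value is 0.5, so I cannot tell whether spraying helps.

I will ask how many untreated trees, n, were tested under conditions like ours. If all died, the 95% upper limit on survival is 1 − 0.05^(1/n), still 63% for three. Without that count, the baseline stays unverified.

The budget needs sprayed survival minus unsprayed survival, so I will propose a randomized run that allows for living controls. For 80% power, each group needs about 16p(1 − p)/d² + 2/d trees, with p the average survival and d the difference. Separating 90% from 50% takes about 26 each. On Friday I will list the saving as unknown.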